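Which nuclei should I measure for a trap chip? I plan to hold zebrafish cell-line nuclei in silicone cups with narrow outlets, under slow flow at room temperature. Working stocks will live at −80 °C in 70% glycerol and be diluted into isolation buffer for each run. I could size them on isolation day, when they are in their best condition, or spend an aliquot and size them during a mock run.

Best answer: Consider what lies between those two occasions: a trip into very different conditions and back. Measuring beforehand assumes that the trip leaves no trace, but a biological object's state can depend on where it has been as well as where it is now.

Isolated human nuclei given your storage treatment can remain roughly a quarter smaller in width and a third smaller in height once the buffer is restored. The cause is unknown, so for zebrafish this is only a suspicion. If yours do likewise, outlets drawn from isolation-day images could let them escape, and you might waste weeks adjusting the flow.

Choose the mock run, so that the nuclei you measure share a storage history with those you trap. Don't borrow the human correction. Measure at least 20 thawed nuclei in running buffer on the chip's floor material, and compare them with 20 measured fresh from the same preparation, which should show whether yours shrink. Average the long and short axes for width, and get height separately from a calibrated image stack. Repeat at the longest delay you expect after thawing, in case they recover, and make the outlets narrow enough to retain the smaller thawed nuclei.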